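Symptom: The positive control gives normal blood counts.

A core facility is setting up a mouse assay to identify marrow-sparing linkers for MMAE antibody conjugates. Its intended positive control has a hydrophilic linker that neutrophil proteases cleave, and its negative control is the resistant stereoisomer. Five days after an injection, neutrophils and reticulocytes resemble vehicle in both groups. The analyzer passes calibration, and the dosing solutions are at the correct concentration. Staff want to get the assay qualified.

**Likely cause:** The assay may end too soon. A five-day screen appears to detect mostly the nonspecific uptake associated with hydrophobic linkers. Two hydrophilic controls can both pass it even if one would deplete marrow through cleavage over several doses.

**Remedy:** Lengthen treatment before replacing the control or raising its dose.

1. Verify that the controls share a nontargeting antibody, loading, exposure and plasma binding.
2. Administer each, alongside vehicle, intravenously once weekly for four doses, starting on day 1.
3. Measure both cell types before treatment on days 8 and 22, and finally on day 29.
4. Base qualification on late separation, confirmed by myeloid and erythroid cellularity in day 29 sternum and femur.

**Cautions:** This regimen is provisional and comes from rats, where the dose is 10 mg/kg at about four drugs per antibody. Pilot it in mice to establish a suitable dose, reducing it if both controls severely deplete marrow. Mouse plasma carboxylesterase also cleaves some peptide linkers, so check plasma stability before attributing any difference to neutrophils.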